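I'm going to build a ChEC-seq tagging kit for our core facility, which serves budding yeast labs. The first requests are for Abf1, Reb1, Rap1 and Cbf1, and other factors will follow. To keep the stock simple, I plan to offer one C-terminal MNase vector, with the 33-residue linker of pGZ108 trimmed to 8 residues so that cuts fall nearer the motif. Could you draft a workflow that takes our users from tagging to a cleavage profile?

Make the 33-residue vector your standard and offer the short one as an option. Abf1 and Reb1 can use either, since shortening leaves their patterns essentially unchanged. Give Rap1 the long linker. It cuts strongly that way, but bench experience says to expect no detectable cleavage with 8 residues. The reason is not established, so don't assign vectors by predicted distance from DNA.

For Cbf1 and later requests, release a short fusion only after step 3. Users who cannot run that gel get the long linker.

1. Fuse MNase residues 83–231 to the factor, keeping the triple FLAG tag that makes up much of the long linker. Supply a control strain expressing free nuclear MNase at least as highly as the factor.
2. Permeabilise cells in 0.1% digitonin for 5 minutes at 30°C. Start cleavage with 2 mM calcium chloride. Stop aliquots with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.
3. Run DNA from sequence-verified long-linker, short-linker and free MNase strains on a gel, sampled before and 2.5 minutes after calcium. If both fusions smear more than free MNase, either can proceed. If only one does, use it. If neither does, check expression, permeabilisation and longer digestion, then try the other terminus.
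4. Collect a short time course beside free MNase. Use about 30–40 seconds for strong sites of abundant factors, as signal over background falls later.
5. Select small fragments and sequence them. Multiply fragment-end counts at each base by genome size divided by mapped fragments, then subtract free MNase counts normalised in the same way.
6. Average over 100 bp windows centred on oriented motifs. Compare sequenced profiles from both linkers before advertising tighter cuts.

Stock both vectors and the control strain, and have the order form default to 33 residues.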